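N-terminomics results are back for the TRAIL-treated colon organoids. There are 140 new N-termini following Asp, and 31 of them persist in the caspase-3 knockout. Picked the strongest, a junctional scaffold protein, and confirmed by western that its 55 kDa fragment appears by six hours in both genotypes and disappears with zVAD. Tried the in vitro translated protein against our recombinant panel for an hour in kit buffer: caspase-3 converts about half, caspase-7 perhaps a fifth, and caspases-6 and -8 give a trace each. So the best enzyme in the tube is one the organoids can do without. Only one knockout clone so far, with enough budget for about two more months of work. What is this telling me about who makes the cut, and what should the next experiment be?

Caspase-7 is the best bet in the knockout, and it probably shares the job with caspase-3 in wild type. The knockout shows that caspase-3 is dispensable, although it may still do most of the cutting when present. Caspase-8 is the serious alternative, since TRAIL activates it strongly and proximity can compensate for slow cleavage. Caspase-6 is less likely because its activation largely depends on caspase-3. The zVAD result cannot separate them, as it blocks the whole pathway at caspase-8.

The decisive experiment is to remove caspase-7 in both backgrounds. I would spend the two months like this:

1. Order guides now, and meanwhile blot both genotypes at 0, 1, 2, 4 and 6 hours for the scaffold and caspases-3, -6, -7 and -8, keeping shed cells. Delayed cleavage in the knockout would reveal a caspase-3 contribution hidden at six hours. Confirm that the clone lacks procaspase-3.

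2. In weeks two to six, electroporate Cas9 with two independent CASP7 guides into wild type and knockout, alongside a control guide. Use pools with verified protein loss to save cloning time. Add a fresh CASP3 pool to check that your clone is representative, then repeat the time course.

3. While those grow, repeat the panel at pH 7.4, 7.0 and 6.5, buffered with 25 mM each of MES and HEPES, with enzyme-free controls. Dying cells can acidify, so kit buffer may underrate an enzyme. Caspase-8 can cut gasdermin E better at pH 6.5, though that may not hold for your scaffold. If the ranking shifts, measure cytosolic pH in the treated organoids and match it. Then compare active-site-titrated enzymes at about 1 to 300 nM, since kit units are not comparable. Also test caspase-8 with 0.7 to 1 M sodium citrate, which supports its active dimer. Include the P1 Asp-to-Ala substrate to confirm the site.

If the fragment disappears only with both executioners gone, while caspase-8 processing persists, you have good evidence for redundancy. If it survives, test CASP6 loss, and favour caspase-8 if that also has no effect. Deleting caspase-8 would be uninformative because it shuts down everything downstream.

For a free clue today, compare the 31 persistent sites with the other 109. Asp at P4 favours caspase-7, whereas Ile, Leu or Val suggests caspase-8 or -6.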